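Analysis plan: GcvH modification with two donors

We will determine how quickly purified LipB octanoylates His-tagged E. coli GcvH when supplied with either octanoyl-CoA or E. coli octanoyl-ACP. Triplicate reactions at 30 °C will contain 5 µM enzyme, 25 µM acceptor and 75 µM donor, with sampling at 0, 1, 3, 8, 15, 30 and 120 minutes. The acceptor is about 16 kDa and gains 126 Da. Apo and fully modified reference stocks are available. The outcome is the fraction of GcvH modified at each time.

The primary readout will be 12% SDS-PAGE, with the faster GcvH band scored as octanoylated. A mass change below 1% would ordinarily exclude this technique. That argument does not hold for GcvH, which is small and acidic, binds SDS poorly and shifts visibly downward on octanoylation.

Aliquots will go straight into SDS loading buffer (1× final) and be stored at −20 °C. Before any are analyzed, loading and run time will be adjusted until the combined reference stocks give two clean bands.

Every gel will carry apo and no-enzyme controls, which will determine band identity. The ACP series will also have a donor-only lane, because ACP migrates near 18 kDa and could be mistaken for GcvH.

Conversion will be calculated within each lane as product intensity divided by the sum of both GcvH bands, excluding LipB and ACP. Since the shift is established only as a qualitative readout, known ratios of the references will calibrate it. Separate aliquots at selected times will be quenched in 0.1% trifluoroacetic acid and checked by C18 HPLC at 220 nm, where apo-GcvH elutes first. Intact mass will confirm the product.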